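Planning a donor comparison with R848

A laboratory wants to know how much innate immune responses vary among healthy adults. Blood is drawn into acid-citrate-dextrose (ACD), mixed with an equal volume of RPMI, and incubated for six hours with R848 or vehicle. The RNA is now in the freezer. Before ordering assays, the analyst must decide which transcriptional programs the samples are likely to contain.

The usual first step is to reason from the receptors, TLR7 and TLR8, and predict both interferon and inflammation. Such reasoning can mislead with the oligonucleotides CpG-C and ORN-8L, which induce interferon in isolated mononuclear cells but mainly IL-1/NF-κB genes in this blood preparation. R848, however, is a small molecule and, like R837, retains its interferon response here. The prediction therefore stands.

Measure IFIT1, MX1, and RSAD2 for interferon and IL1B, IL6, and TNF for inflammation, relative to each donor's vehicle well. Because laboratories report mixed whole-blood results, confirm the pattern in a few samples first.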